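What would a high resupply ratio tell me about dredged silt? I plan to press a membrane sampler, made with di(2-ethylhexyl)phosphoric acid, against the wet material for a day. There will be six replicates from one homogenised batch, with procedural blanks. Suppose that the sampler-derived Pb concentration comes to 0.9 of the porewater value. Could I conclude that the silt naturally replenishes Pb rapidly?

Patchiness is the obvious objection, but homogenising and replicating take care of it. What they cannot reveal is a device that alters its own surroundings. Such a device may liberate the substance being measured, and do so equally in every replicate.

Your extractant swaps protons for metal ions, so it could dislodge Pb from the adjacent silt. A value of 0.9 might then conceal poor natural resupply. Staying below 1 does not exclude this.

The same extractant is in TK100 DGT layers, which give soil Pb values about three to ten times those from Chelex, especially with weak buffering. Proton release is probably responsible. That is grounds to suspect your membrane, though not to assign it a factor. Treat 0.9 as an upper bound, and run Chelex DGT on the same batch under identical conditions. If its ratio is clearly lower, judge resupply from Chelex.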